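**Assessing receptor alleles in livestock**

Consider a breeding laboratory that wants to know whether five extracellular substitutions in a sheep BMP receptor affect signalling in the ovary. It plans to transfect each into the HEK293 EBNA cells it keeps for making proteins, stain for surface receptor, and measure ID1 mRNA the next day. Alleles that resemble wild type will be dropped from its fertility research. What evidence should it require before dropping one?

An allele should be dropped only after it also passes in cells relevant to the ovary. A receptor variant can appear normal by staining and qPCR in production cells yet fail a reporter assay elsewhere. Whether sheep receptors do this is untested, so the laboratory should check by comparing hosts with the rest of the assay held constant.

1. Choose a transfectable granulosa line to run beside EBNA. Use a construct, with ligand if required, that gives a wild-type signal well above empty vector in both.

2. Include wild type, empty vector and a binding-defective mutant. The mutant shows that the assay detects severe damage. Its failure does not show that every kind of defect would be caught.

3. Seed 24-well plates, using DMEM with 10% fetal bovine serum as a starting medium. Cotransfect receptor, BRE-luciferase and β-galactosidase plasmids in triplicate. Use three doses of receptor DNA, to see whether a pass depends on how much is supplied.

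4. After 48 hours, serum-starve overnight and measure both enzymes. Keep readout, timing and serum identical between the lines. This matters most, since a disagreement between next-day qPCR in one line and a later reporter in another could come from either the cells or the procedure.

5. Divide each luciferase value by its β-galactosidase value. Within each host and dose, calculate activity = (variant − empty vector)/(wild type − empty vector). Wild type then scores one and empty vector zero.

6. Compare the two dose series. When EBNA alone passes an allele at all three doses, follow the granulosa result. When reduced DNA or the matched procedure uncovers a defect in EBNA, make those conditions the routine assay. When both hosts pass the allele and the defective control fails, record that no defect was detected under those conditions.

If the full comparison is unaffordable, begin with the reporter in granulosa cells, and keep every allele that has passed only in EBNA on the list as unclassified.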